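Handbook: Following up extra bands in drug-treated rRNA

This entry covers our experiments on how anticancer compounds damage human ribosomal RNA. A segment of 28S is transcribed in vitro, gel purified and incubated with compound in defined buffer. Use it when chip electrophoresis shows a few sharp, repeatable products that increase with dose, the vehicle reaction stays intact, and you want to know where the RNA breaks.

1. Map the ends by primer extension beside a sequencing ladder, because sharp products suggest preferred cleavage sites. In drug-treated cultures, such bands would first require a Mycoplasma test, since infection can replace the usual smear with discrete fragments. This substrate is made and treated without cells, so there is nothing to infect.
2. Run the vehicle reaction alongside, because RNA structure also stops reverse transcriptase.
3. Match drug-dependent stops to the fragment sizes, because adducts can cause stops without breaks. Report those that agree as cleavage sites in vitro.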